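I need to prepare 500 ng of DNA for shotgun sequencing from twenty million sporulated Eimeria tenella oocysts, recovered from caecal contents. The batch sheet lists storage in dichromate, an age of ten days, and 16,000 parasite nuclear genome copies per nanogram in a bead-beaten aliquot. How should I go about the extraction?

The usual fear is that tough walls will leave too little DNA, but these oocysts hold about 10 µg, twenty times my requirement.

More relevant is that I'll be treating a total as one component, which fails if other sources contribute much. Intestinal phosphate flux overstates diffusion in that way, because carriers add to it. Young oocyst preparations can give mostly foreign reads, and five weeks in dichromate helps, probably by letting contaminating DNA decay.

This batch has a specific measurement, though. A 53 Mb genome weighs about 0.058 pg, so 16,000 copies explain 0.93 ng of each nanogram, and organelles explain nearly all the rest. Ageing has essentially nothing to remove. I'll wash out the dichromate today, give three 30-second bursts with 0.5 mm glass beads, and extract.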